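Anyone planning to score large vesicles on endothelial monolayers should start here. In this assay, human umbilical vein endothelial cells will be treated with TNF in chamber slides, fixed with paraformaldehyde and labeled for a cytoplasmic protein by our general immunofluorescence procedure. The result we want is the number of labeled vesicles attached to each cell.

1. Photograph fixed cells by transmitted light first. Detergent can detach vesicles from fixed macrophages, so endothelial retention deserves checking.
2. Stain parallel chambers using our usual detergent, plain PBS, or PBS with 0.0015% SDS and 0.0006% Triton X-100 (8 minutes, room temperature). Wash gently and identically to isolate the detergent's effect.
3. Recount the photographed cells to reveal losses. Keep our detergent if vesicles remain, or change if the weak mixture saves more and stains their contents. If PBS loses as many, handle more delicately.
4. Log stained counts as minimums, since detached vesicles go uncounted.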